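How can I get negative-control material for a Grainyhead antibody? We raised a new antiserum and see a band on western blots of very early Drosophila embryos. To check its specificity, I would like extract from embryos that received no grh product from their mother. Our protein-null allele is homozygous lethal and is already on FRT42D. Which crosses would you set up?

Most people would reach for FLP with ovoD, since only clones then produce eggs. Unfortunately, the widely used 2R ovoD chromosome is lethal in combination with grh alleles, however many bottles you set up. An insertion in grh is the likely explanation, but that is an inference. You can confirm the lethality by crossing the balanced stocks without heat shock and looking for the expected third of non-balancer adults.

Use a visible label for the germline:

1. Cross hsFLP; FRT42D grh/CyO virgins with FRT42D ubi-GFP males.
2. Give the larvae one to two hours at 37°C, and repeat the next day.
3. Mate non-CyO virgin daughters to wild-type males.
4. Under a fluorescence scope, collect live embryos as dark as those of a non-GFP stock.

Sort strictly. Glowing embryos can contain maternal Grh, which would make a specific band look nonspecific. Dark ones will be scarce, so measure your yield before planning the blots.

Wild-type fathers suffice before zygotic transcription begins. For older material, avoid trusting a ftz-lacZ balancer untested, because carriers may show no stripes when maternal grh is gone.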